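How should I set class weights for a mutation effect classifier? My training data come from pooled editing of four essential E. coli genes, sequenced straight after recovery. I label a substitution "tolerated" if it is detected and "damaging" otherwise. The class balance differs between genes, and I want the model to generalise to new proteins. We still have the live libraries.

Fix the labels before weighting them. Defective variants can outlast recovery and fade at gene-specific rates, so your model would learn those delays as tolerance.

Passage the libraries in exponential growth, carrying about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 additional generations at comparable depth, and plot each gene's fraction of edits below about ten reads. Relabel at one shared time when every curve has levelled off. Fifteen is only a starting point, so continue if any still rises. Then calculate weights from the new labels.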